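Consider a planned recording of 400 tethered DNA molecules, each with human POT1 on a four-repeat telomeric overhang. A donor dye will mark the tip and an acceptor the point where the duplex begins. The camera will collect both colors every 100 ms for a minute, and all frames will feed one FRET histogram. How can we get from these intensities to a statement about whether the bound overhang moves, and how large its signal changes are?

Each frame yields E = A/(A + D), where A and D are corrected acceptor and donor intensities. When the dyes approach, A rises and D falls. If a molecule spends a fraction f of its time in spikes, its mean is E(base) + f × [E(spike) − E(base)]. Small f leaves both the mean and the main histogram peak near baseline. Indeed, POT1 on four repeats looks static when pooled, although over half the molecules fluctuate. Therefore, wash out free protein and search each trace for opposing intensity changes.

Protein exchange could also change E, but rebinding depends on concentration and is intercepted by competitor. So compare bare DNA, titrate 1–50 nM POT1, and apply ten-fold excess competitor DNA for 30 minutes. Unchanged fluctuations across the titration and a surviving bound signal establish a mobile complex.

Finally, both E(spike) and E(base) depend on label position. In this complex, an acceptor 4.5 base pairs inside the duplex roughly doubles the largest upward swings, possibly because the tip loops back nearest that site. Use that position, remeasure its bound baseline, and report swings trace by trace.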